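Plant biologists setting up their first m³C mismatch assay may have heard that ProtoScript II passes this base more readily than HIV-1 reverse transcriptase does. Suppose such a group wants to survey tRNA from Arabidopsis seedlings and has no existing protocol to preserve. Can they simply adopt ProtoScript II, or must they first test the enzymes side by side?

They can adopt it without an enzyme comparison, which is mainly worthwhile for laboratories with a working HIV protocol. Its lower stopping is known for one synthetic m³C context, however, and its detection of nearly all established sites is known for human tRNA. Plant material therefore calls for a check within the first run, using a synthetic m³C spike-in, and for independent confirmation of new sites.

The group should start with ProtoScript II in the manufacturer's buffer, with 1 mM dNTPs at 42 °C, and accept only repeatable mismatches that decline after AlkB demethylation.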